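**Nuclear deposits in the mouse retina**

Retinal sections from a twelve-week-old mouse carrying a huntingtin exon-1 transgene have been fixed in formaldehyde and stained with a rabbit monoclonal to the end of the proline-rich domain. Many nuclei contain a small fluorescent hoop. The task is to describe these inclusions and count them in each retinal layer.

The hoop may reflect the clone chosen, and a single clone may also overlook inclusions. Before describing or counting, double-label a section, without retrieval, using the rabbit antibody and a mouse antibody to the pure proline repeats. Compare both signals across each inclusion, and count objects seen with either. If the second antibody lights up the center, IgG can evidently enter, which suggests that core and rim expose different epitopes. If the center stays dark, try other clones and leave the cause open, because one failure proves little.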